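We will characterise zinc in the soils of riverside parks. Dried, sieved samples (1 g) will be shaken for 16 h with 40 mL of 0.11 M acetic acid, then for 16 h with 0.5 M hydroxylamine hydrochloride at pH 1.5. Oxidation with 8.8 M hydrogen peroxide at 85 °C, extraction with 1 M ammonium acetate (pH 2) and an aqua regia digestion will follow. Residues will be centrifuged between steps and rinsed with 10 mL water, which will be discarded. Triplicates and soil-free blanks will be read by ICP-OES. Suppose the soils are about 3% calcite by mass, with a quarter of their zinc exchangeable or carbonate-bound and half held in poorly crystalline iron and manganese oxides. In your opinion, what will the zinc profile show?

If this profile came out wrong despite clean blanks and tight triplicates, I would first suspect that the calcite had exhausted the acetic acid, pushing carbonate zinc into the reducible fraction. However, 1 g of soil contains 0.3 mmol of calcite, which consumes 0.6 mmol of the 4.4 mmol of acid supplied. I estimate a final pH of roughly 4, low enough to dissolve the calcite and limit zinc readsorption on oxides. It would take several times more carbonate to cause serious trouble, and the hydroxylamine step should then keep its intended acidity.

I would next suspect the transfers, since soil-free blanks cannot reveal lost extract or fines. If roughly 1 mL of the 40 mL stays in the pellet, the rinse discards only 2–3% of that fraction and removes most carry-over. Careful decanting should keep solid losses similarly small. Neither could erase a twofold difference between fractions, and comparing their sum with a separate aqua regia digest would check recovery.

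I therefore expect the profile to reflect the soil reasonably well: about a quarter of the zinc in the acetic acid extract, about half in the hydroxylamine extract as the largest fraction, and the remaining quarter shared between the oxidisable and residual fractions.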